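When does a score misrank the things it measures?

Calcium imaging estimates neuronal firing from fluorescence. In mouse hippocampal slices, cells that have switched on the gene Fos give less signal per spike, for unknown reasons. In behaving animals, their firing is therefore probably underestimated relative to their neighbours'.

In Arabidopsis infected with Verticillium fungus, staying tall looks like resistance. Yet the least stunted families can be the most colonised, probably because fast development goes with both. Choosing plants by appearance can then favour susceptibility.

The mechanisms differ, but each score varies with something that it was never meant to report.

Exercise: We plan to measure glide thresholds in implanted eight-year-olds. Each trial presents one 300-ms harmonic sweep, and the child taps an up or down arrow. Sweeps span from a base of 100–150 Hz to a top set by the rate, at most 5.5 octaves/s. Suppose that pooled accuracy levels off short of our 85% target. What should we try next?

Solution: Changing the rate also changes the sound's overall height, a second input to the answer, much as signal per spike is to inferred firing. Listeners tend to call high sounds "up", and varying the base doesn't stop them. Steep falls start high and attract wrong answers, so simply adding faster sweeps could deepen the apparent deficit. Unlike a plant's development time, though, height can be equalised within each trial.

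Switch to odd-one-out. Play a reference, then a copy and a reversal in random order, all over one frequency range, and ask which differed from the reference. Practise at 11 octaves/s until 16 of 20 answers are right, then bracket each child's transition, expecting thresholds around 2.5 octaves/s with wide variation. Children may still plateau, so fit each direction with a loose lapse prior of 0 ± 30%, and replace the 85% target with d′ = z(P_rising) + z(P_falling) = 0.77.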